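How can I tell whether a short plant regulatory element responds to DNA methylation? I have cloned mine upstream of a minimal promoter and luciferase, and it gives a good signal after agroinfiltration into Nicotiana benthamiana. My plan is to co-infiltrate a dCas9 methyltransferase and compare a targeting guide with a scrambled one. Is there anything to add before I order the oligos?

Best answer: Add a demethylase. The leaf may methylate incoming T-DNA itself, leaving your enzyme little to do, so even an element that requires methylation can look insensitive.

Use dCas9 fused to the human TET1 catalytic domain, with dead TET1 and dCas9 alone as controls. Pair each with a scrambled guide and with central and terminal guides tested separately, since editing appears to be local. Include a minimal-promoter-only reporter and a known methylation-independent element, neither of which should respond.

Compare treatments within leaves and calculate R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1). Test log R against zero across plants. R below one means methylation supports activity, and R above one means it represses activity. A similar shift with the inactive proteins suggests a binding artifact.

Keep your methyltransferase and add its dead version, because your element might escape host methylation. The evidence for this problem is thin and indirect, so bisulfite sequence the reporter with scrambled and targeting guides. A null result is inconclusive unless methylation actually changed.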